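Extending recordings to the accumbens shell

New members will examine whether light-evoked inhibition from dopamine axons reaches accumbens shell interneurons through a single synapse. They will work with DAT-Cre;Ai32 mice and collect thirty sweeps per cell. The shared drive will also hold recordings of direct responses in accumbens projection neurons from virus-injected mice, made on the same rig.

1. Collect fresh direct responses from Ai32 projection neurons, with unchanged settings. The viral files make a misleading benchmark, since reporter currents begin later in accumbens as well as dorsal striatum.
2. Never merge the two latency sets, as sharing a rig doesn't remove that gap.
3. Tabulate each cell's average onset and sweep-to-sweep standard deviation separately. Constant delays affect only the average, and comparable jitter across routes is established only dorsally.
4. Use the Ai32 benchmark for your verdict. Report equally prompt, consistent responses as evidence for one synapse, without claiming proof.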